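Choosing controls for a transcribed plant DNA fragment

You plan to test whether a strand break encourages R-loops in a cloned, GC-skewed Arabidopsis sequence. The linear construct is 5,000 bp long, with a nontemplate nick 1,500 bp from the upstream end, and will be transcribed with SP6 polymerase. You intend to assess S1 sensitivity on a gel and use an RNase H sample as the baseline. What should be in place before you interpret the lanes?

Run each enzyme alone and both together, on nicked and unnicked DNA, before choosing a baseline. On nicked SNRPN DNA transcribed by T7 polymerase, RNase H removes the template's protective RNA and lets S1 break the molecule. Your sequence and polymerase differ, so treat that reversal as something to watch for.

1. Confirm efficient nicking, then titrate S1 until nicked, untranscribed DNA is only just affected.

2. Prepare transcribed and untranscribed portions of both DNAs. Split each among no enzyme, S1, RNase H and both at once, making sixteen reactions.

3. Work out the diagnostic sizes. The sharp band should match the distance to the nick, 1,500 bp. The smear should lie near the total length minus that distance minus the hybrid's extent. Allowing a provisional 100–200 nucleotides for the hybrid gives 3,300–3,400 bp.

4. Look for those products specifically in the nicked, transcribed sample given both enzymes. Expect S1 alone mainly to clear slowly migrating material.

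5. Check in a separate aliquot that RNase H eliminates the S9.6 supershift. This establishes that the hybrid is gone, but says nothing about whether the DNA has closed. Loss of bisulfite footprints does not establish closure either.

6. If the remaining structure matters, image DNA treated with RNase H alone by atomic force microscopy. Would surviving forks be displaced strand folded into hairpins? That is the best guess, although the gel cannot settle it, because S1 could also leave the template bare by consuming the flap. Forks vary with nick position, and R-loops can be plentiful without them.

7. Compare simultaneous digestion with S1 added at several intervals after RNase H. Will waiting rescue the control? It may if only simultaneous digestion cuts, in which case try completing RNase H treatment first.

Use the RNase H sample as your S1 baseline only under conditions where the hybrid is gone and cutting stays at background. Otherwise, use nicked, untranscribed DNA.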